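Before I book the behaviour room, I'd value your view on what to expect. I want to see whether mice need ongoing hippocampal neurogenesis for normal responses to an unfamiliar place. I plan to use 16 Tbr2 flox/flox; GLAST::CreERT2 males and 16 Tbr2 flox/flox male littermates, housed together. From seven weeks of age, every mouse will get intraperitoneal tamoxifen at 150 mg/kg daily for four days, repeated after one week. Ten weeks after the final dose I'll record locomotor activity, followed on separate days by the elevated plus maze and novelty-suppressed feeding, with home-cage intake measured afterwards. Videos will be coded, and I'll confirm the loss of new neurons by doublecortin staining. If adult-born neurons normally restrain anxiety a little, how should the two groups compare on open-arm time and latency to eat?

Let's follow the intended chain first. Tamoxifen activates Cre in GLAST-positive stem cells, their progeny lack Tbr2, and neuron production largely fails. Ten weeks later, the pool of young, highly excitable granule cells should be depleted. If those cells restrain anxiety, losing them should make exposed places more aversive.

Now we should ask what else separates the groups. Only one carries CreERT2, which is also expressed in many astrocytes, and the commonly used knock-in version disrupts one copy of the GLAST glutamate transporter gene. To reverse our prediction, this would have to reduce anxiety by more than the loss of neurogenesis raises it. That seems unlikely. One GLAST copy remains, GLT-1 handles most forebrain glutamate uptake, and Cre enters the nucleus mainly around dosing, long before testing. We can't exclude a small lasting contribution, so it matters more for attributing a subtle difference than for predicting its direction. Tamoxifen itself is matched between groups.

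We should also consider whether movement or hunger could masquerade as anxiety. A mouse that explores less or is less hungry could score as anxious, but a difference large enough to explain the results would probably show in your locomotor recording, home-cage intake or weight lost during fasting. Nothing here gives us a strong reason to expect one.

So we expect the Cre-positive mice to spend somewhat less time in the open arms and take somewhat longer to begin eating in the novel arena, with similar home-cage intake and far fewer doublecortin-positive cells. Because the supposed effect is small, the groups will overlap considerably, and a nonsignificant result with 16 each would not refute it. It is reasonable to book the room. If a difference appears, comparing tamoxifen-treated Cre carriers and non-carriers with wild-type Tbr2 would strengthen its attribution to the deletion.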